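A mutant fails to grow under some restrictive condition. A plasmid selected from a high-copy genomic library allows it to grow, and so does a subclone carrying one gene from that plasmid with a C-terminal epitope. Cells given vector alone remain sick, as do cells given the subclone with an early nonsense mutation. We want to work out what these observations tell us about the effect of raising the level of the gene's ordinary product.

Start from what each plasmid encodes, and call the natural protein P. Library construction breaks DNA inside genes as well as between them. A fragment that ends before the stop codon encodes P − d + v, where d is the lost end and v is the tail read from the vector. The subclone encodes P + t, where t is the tag.

Now compare two explanations: extra P rescues, or P with a disturbed end rescues. Both predict growth with the two plasmids, no rescue with vector or the nonsense allele, and a band on a western. They disagree about P itself, which may be absent from every plasmid tested. The procedure follows from that gap.

1. Determine d and v. Read both cloning junctions, check for the native start and stop, and translate any frame entering the vector until it terminates. If the gene is wholly internal, there is no fusion, although t still needs a control.

2. Supply P. Clone the whole, untagged gene from wild-type DNA into the same vector with its native promoter and 3′ UTR. This matters most, because here the predictions can differ as widely as full growth and none.

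3. Remove the medium as a variable by plating P, both earlier suppressors, and vector together. Equivalent rescue by P favors dosage.

4. If P fails, build P − d + v afresh, along with P + u, where u is an unrelated tail. Give them the same regulatory flanks as P so that only coding sequence differs.

5. If both work, an altered end matters, but no single tail is required. If only the first works, try P − d and P + v. If the first fails, reconsider the other insert DNA and the regulatory sequences it lacks.

6. If P is an enzyme, put known inactivating changes into an active construct and the library isolate. Lost rescue at unchanged protein levels implies that catalysis is also necessary.

The conclusion belongs to the exact allele that worked. This reasoning supplies neither a mechanism nor a frequency, and experimental evidence is sparse, so steps 2 and 3 must settle each case.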